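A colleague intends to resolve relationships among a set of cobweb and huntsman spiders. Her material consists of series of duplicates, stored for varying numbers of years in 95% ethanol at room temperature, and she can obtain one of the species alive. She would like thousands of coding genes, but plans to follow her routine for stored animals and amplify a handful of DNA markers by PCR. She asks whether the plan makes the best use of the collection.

She is probably settling for far fewer genes than she could have. Spiders of these families can yield sequenceable RNA after such storage. Extracts that pass screening provide a few thousand shared single-copy orthologs, enough for a well-supported tree, and roughly 90% of conserved arachnid (BUSCO) genes, not necessarily all at full length. It could be that dehydration slows RNA decay, or equally that survival is patchy and screening, amplification and homology searches make up the difference. Both accounts call for spares in case an extraction fails.

She should first set aside vouchers, as every extracted spider is lost. From the species she can get alive, she should take a few duplicates covering the storage ages and add a fresh control.

Each animal is dried on filter paper, ground whole in a 1.5 ml tube over liquid nitrogen and extracted with 900 µl of TRIzol and 8 µl of glycogen. She then inspects the RNA by capillary electrophoresis and tallies the high-quality extracts. The shape of the whole trace should guide her, because many arthropods naturally have a break in their 28S rRNA that throws off integrity scores. From passing extracts she synthesizes and amplifies cDNA, builds libraries, selects fragments of 500–700 bp and sequences 250 bp paired ends.

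Among the ways to handle the reads, she could assemble with Trinity or rnaSPAdes, collapse redundancy with CD-HIT at 90% identity and annotate from published spider data. After removing prey and microbial sequences, she can assign orthologs using HaMStR with OrthoDB and OMA groups at an E-value below 1e-20. Alignments for the tree should have at least 200 amino acids and at most 50% missing data.

The deciding comparison is of complete BUSCOs and ortholog counts at equal read depth. If the control alone succeeds, DNA sequencing or fresh collection is right. If the duplicates are close behind it, she should try RNA on the rest of her spares before falling back on PCR markers.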